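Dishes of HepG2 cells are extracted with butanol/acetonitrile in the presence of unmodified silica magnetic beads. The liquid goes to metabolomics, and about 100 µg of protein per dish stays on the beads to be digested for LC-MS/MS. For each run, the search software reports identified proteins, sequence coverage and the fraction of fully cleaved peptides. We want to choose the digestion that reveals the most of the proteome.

Start from how a peptide reaches the report. It must be cut from the aggregate, leave the beads and be detected. Let F count the fully cleaved peptides that complete this journey, and M those with missed cleavages.

The fully cleaved fraction is F/(F + M). Halving both counts leaves that fraction unchanged, although proteins vanish from the list. Material remaining on the beads appears nowhere in the formula. It follows that digests must be ranked by identifications, coverage and reproducibility.

Standard trypsin overnight at room temperature can win on this fraction while missing a fifth to a quarter of the proteins that a hot, rapid digest finds. Poor access to the aggregate is a plausible but unproven cause.

Therefore, suspend the beads in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide. Add heat-stable rapid trypsin at 1:10 enzyme:protein and shake for 40 minutes at 60 °C and 1,000 rpm. Acidify the supernatant with 50 µL of 2.5% trifluoroacetic acid and desalt. Support across cell lines is lacking, so confirm the gain with four equal-input replicates per digest.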